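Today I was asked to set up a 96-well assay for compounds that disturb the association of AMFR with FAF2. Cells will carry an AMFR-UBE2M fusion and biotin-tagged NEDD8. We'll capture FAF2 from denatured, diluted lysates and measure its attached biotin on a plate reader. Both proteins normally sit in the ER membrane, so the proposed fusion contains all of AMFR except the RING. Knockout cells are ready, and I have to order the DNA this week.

An inhibition assay needs a signal to inhibit, and that depends on NEDD8 transfer whichever instrument reads it. With the multipass region attached, I could have plenty of fusion protein and hardly any labeling. FAF2's membrane anchor doesn't oblige me to anchor the fusion, because short cytosolic AMFR pieces can modify it.

So I'll order CUE alone and CUE through G2BR alongside the proposed construct, each joined to UBE2M. They'll go separately into knockout cells with tagged NEDD8, with unfused AMFR setting the baseline. Before coating plates, I'll blot for expression, overall conjugates and FAF2 modification. A construct must pass both labeling tests to qualify. Among those that do, I'll pick the one best separated from unfused UBE2M and a binding-defective version on the reader.

Why compact fusions do better is unproven, and the evidence is narrow, so my own measurements get the final say. Compounds might also block CUE's ubiquitin binding or NEDD8 activation, which means hits will need checking against intact AMFR in binding and ubiquitination assays.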